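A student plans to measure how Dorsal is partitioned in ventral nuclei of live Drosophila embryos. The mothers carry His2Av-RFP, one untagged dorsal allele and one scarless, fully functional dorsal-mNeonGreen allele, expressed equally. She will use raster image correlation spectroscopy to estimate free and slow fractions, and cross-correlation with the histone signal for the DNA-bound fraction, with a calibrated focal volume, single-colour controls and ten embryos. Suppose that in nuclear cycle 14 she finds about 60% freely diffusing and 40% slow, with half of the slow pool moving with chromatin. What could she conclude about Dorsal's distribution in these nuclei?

Picture a tagged Dorsal molecule in one of these nuclei. Released from Cactus, it has been imported, and now it diffuses, binds chromatin briefly, lets go and eventually leaves again. At each binding site it competes with untagged Dorsal, so you might wonder whether those invisible molecules push it into the free pool.

They would distort the fractions only if the two forms differed appreciably in binding or transport. Here the tagged protein is fully functional and equally expressed, and the total dose is normal. It meets the same competition that any Dorsal molecule would, making it a representative sample. Leaving half unlabelled reduces the signal without changing the odds of being bound.

The molecule's surroundings do change at mitosis, when the nuclear pool disperses. However, the cycle 14 interphase is long compared with binding exchange and image acquisition, and she is watching it in an intact embryo, so that should not blur the partition.

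She can conclude that roughly 60% of Dorsal in these nuclei diffuses freely, 20% moves with chromatin and 20% is slow without detectably moving with chromatin. These proportions should apply to untagged Dorsal too. The chromatin pool is her estimate of DNA-bound Dorsal, including any nonspecific binding, while the cause of the remaining slow pool is unidentified.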